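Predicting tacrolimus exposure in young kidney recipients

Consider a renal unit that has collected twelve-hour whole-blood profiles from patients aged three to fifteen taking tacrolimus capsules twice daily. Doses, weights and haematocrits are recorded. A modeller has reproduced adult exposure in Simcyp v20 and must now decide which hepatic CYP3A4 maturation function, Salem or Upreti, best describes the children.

The decision requires six simulations, because the default settings tie the intestine to the liver. Salem is accompanied by a maturing intestinal curve, whereas Upreti leaves the intestine without ontogeny. Since the gut removes about four fifths of absorbed tacrolimus, exposure varies almost inversely with its activity. An AUC prediction about twice too high under default Upreti may therefore originate outside the liver.

Record the defaults, then combine each hepatic function with an explicitly specified maturing, flat or Upreti intestinal curve. Create the last by copying the hepatic parameters. Leave CYP3A5 ontogeny unchanged, and inspect exported abundances to confirm each edit.

For AUC, peak and trough, calculate FE = predicted/observed and summarise it as 10^mean(|log10 FE|). Values up to 2 are acceptable, and those up to 1.25 are good. Prefer an accurate combination whose FE does not drift with age. A hepatic ranking that reverses between gut curves means these data cannot identify liver maturation.

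Applying Upreti to both organs can correct most of the AUC excess, although troughs may run low. Evidence is limited and inconsistent between laboratories, so test this candidate against local measurements.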